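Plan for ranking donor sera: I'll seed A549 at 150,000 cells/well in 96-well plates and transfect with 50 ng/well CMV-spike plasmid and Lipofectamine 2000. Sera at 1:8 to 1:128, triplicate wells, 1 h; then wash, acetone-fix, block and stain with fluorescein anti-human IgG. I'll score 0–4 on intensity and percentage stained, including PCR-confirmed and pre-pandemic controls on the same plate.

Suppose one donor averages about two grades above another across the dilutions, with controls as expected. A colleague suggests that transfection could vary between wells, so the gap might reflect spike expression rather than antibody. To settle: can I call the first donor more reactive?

Transfection variation does affect staining, especially the percentage of positive cells. Seeding 150,000 cells also crowds a 96-well monolayer, which can reduce lipid-mediated uptake and encourage patchy loss during washing. However, both donors face the same conditions, and each is represented by fifteen wells. A two-grade gap spans half the scale and would require a large expression difference consistently favouring one donor's wells. Ordinary scatter from a shared cell suspension and transfection mix is unlikely to do that, unless a dispensing or edge effect coincides with the layout.

The serum itself could also bind A549 surface antigens, such as HLA, which other people's control sera would not reveal. Strong reactivity of this kind is uncommon in unselected donors, and it would stain nearly the whole monolayer instead of a transfected subset. Dark neighbouring cells provide a useful internal check. Acetone, blocking solution and conjugate act alike on both sets of wells and offer no likely donor-specific bias.

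The first donor can reasonably be called more reactive in this spike-binding assay, given the expected subset staining. Transfection variation is an unlikely explanation for so large a gap across the series. The grades support a ranking, though not a fold difference in antibody concentration.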